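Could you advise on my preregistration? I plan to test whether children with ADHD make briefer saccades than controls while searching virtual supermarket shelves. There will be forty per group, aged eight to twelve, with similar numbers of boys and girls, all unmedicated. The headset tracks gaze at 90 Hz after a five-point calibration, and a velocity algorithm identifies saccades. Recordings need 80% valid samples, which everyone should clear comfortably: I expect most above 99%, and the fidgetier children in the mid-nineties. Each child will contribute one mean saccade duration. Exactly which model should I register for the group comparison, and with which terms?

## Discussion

What does the headset actually see? It samples about every 11 ms, so a typical saccade spans only three to six samples. Is that too coarse? For one saccade it is, but rounding should largely average out over many. Calibration offsets matter little for velocity, and medication is already ruled out.

What happens when a sample goes missing during a saccade? The algorithm may split the event, trim it or discard it. Splitting and trimming shorten it. Discarding also lowers the mean, because long saccades are more likely to contain a gap. All three push toward briefer saccades.

Can that matter with such clean recordings? I take a saccade of five samples and assume scattered losses. At 99% validity, about 5% of these saccades contain a gap. At 95%, about 23% do. Losses clustered in blinks would do much less harm. Still, splitting could plausibly shift a child's mean by a few milliseconds, which may rival the effect you seek. The 80% threshold would catch none of this.

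Who will have the gaps? The fidgety children will, and I expect more of them in the ADHD group. So I see a real risk that tracking loss alone produces your predicted result. Could adjusting for it remove some true effect? It could, if fidgeting tracks severity, and it costs some precision. I accept that, since the unadjusted difference would be hard to interpret.

Do I need random effects? No, each child supplies one value.

I would register an ordinary linear regression of mean saccade duration on group, percentage of invalid samples, age and sex. Keep invalid samples and age continuous, and make the adjusted group coefficient the primary test. The invalid sample term is the essential one, so calculate it over the search periods before any interpolation.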